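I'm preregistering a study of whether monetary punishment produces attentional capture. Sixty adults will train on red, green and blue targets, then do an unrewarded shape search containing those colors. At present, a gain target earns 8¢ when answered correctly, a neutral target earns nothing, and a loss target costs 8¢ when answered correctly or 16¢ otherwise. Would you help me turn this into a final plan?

Change the payoffs before you register. Correct minus missed is +8¢ for both your gain and loss colors, so equal capture could simply reflect equal reinforcement.

Set every incorrect or late response to zero. Let correct loss responses cost 10¢ on 80% of occasions and earn 10¢ on the rest, with gain mirrored and neutral unpaid. You may fear that participants will abandon the loss color, but they largely persist if you tell them only that they can win or lose money. Verify this in a pilot with an 800 ms deadline.

Next, have the program choose whichever color has been answered correctly least often, with random tie-breaking. Weak loss capture then cannot be blamed on fewer successful selections.

Register gain against neutral, gain against loss, and a Bayes factor for loss against neutral. Add an exit question about why earnings changed, and test whether mentioning color interacts with distractor condition. People who detect the color to avoid answering should be captured by it.

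Keep your conclusions to small monetary losses. The reinforcement account is still an inference, which you could test by randomly assigning both schedules.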